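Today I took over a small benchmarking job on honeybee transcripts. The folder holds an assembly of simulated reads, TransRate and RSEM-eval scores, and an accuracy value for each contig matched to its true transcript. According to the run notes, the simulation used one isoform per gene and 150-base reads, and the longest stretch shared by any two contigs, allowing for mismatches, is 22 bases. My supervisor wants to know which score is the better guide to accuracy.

Could any contig be losing its reads to another? That happens when one sits inside a longer one, and the resulting bottom scores on accurate sequences can swing a ranking. I would then show correlations with and without those rows. Here, though, 22 shared bases cannot make a 150-base read fit two contigs, so that mechanism is absent.

I'll simply compute each tool's Spearman correlation with accuracy across all matched contigs, low scorers included, averaging tied ranks. My supervisor will get both values and their difference with a paired bootstrap interval.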